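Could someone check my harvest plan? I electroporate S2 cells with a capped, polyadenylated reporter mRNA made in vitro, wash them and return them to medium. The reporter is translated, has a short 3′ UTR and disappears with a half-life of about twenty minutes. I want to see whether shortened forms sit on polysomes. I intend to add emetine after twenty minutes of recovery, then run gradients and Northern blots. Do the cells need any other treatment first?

The usual first choice is emetine alone followed by a gradient, and that is right here.

It can fall short when cells continually transcribe the reporter, because new full-length molecules swamp the fragments. In that case, stopping transcription for about one half-life before emetine raises the fragments' share. Your reporter, however, arrived as a single dose of RNA, and the cells have no template for making more. It is already decaying without replacement, so actinomycin D would have no reporter synthesis to stop.

Go ahead and add emetine to 100 µg/mL, then harvest ten minutes later. Lyse in hypotonic buffer with 0.2% Triton X-100 and run the cleared extract through 15–40% sucrose. Probe the two ends of the coding region separately. Decay moving 5′ to 3′ behind ribosomes should give shortened polysomal species detected only by the 3′ probe.

In a parallel sample, replace emetine with harringtonine at 2 µg/mL for five minutes. A shift toward lighter fractions supports active translation as the reason the RNA sediments with polysomes.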